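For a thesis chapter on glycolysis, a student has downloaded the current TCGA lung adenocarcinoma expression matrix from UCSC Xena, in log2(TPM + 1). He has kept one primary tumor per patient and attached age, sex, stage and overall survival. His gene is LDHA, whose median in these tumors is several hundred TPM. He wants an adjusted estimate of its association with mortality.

Sequencing samples fragments roughly in proportion to transcript abundance and length, and a pipeline then allocates them to genes. The spread of recorded values therefore combines real differences among tumors with differences in allocation.

If a gene receives N reads and another pipeline would add d more, its log value moves by about log2(1 + d/N). Near 1 TPM or below, N is small enough that a few reassigned reads can reorder patients. That is when survival models should be compared across separately processed quantifications.

LDHA, at several hundred TPM, typically collects many thousands of reads. A few reassignments make d/N negligible, and any proportional shift shared by all tumors disappears on centering. The current matrix is therefore a reasonable basis for the ordinary analysis.

The values are already logged, so he can calculate z = (x − mean)/SD directly and fit a Cox model with z, age, sex and stage. He should check proportional hazards, stratifying on stage if it fails there. He then reports the hazard ratio per standard deviation, its 95% interval, and the pipeline and release.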